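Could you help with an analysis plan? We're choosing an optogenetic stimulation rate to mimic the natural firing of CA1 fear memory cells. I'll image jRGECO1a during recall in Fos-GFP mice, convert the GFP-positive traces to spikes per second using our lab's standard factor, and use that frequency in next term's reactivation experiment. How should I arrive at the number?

Your standard factor could set the frequency too low. In CA1 slices loaded with Cal-590 dextran, Fos-marked cells show smaller peak ΔF/F than unmarked cells firing the same spikes. Whether jRGECO1a behaves that way in vivo remains open.

Pair imaging with electrical recording in both groups, across several mice under your recall conditions, and measure each group's signal per spike before converting anything. Alternatively, record identified cells' firing electrically. If neither is feasible, report the imaging as fluorescence and test several stimulation frequencies without calling any of them natural.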